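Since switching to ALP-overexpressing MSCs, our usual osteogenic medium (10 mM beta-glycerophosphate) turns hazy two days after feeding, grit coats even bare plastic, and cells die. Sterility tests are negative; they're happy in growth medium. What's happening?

Almost certainly, the extra ALP is hydrolysing beta-glycerophosphate so quickly that calcium phosphate precipitates throughout the medium. That explains the haze and grit, and the crystals and high phosphate kill the cells.

Replace it with about 3 mM sodium phosphate, pH 7.4 (roughly 4 mM total with basal medium), so the dose no longer depends on ALP. Results vary between labs, so test lower doses too and check that the medium stays clear. Start with fresh cells, because existing crystals seed more. If you must keep beta-glycerophosphate, titrate it at 0, 0.5, 1 and 2 mM, feeding every two days and avoiding alkaline medium. If even low doses cause trouble, withhold it for the first 7 to 10 days.

To confirm, measure phosphate after 24 to 48 hours against parental cells and cell-free medium. The grit should also dissolve in dilute acid. Precipitate stains with alizarin red, so support any differentiation claim with markers such as bone sialoprotein and a molar calcium-to-phosphate ratio near bone's 1.63.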